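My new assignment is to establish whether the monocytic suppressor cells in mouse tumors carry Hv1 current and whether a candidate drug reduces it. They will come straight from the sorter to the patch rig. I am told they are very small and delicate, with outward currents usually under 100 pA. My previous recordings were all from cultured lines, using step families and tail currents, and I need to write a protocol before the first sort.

The biggest decision is what counts as a valid cell. My habit is to demand a sizable current and near-Nernstian reversal, but here the tails will be comparable to residual leak, which moves reversal toward zero. I would probably throw out many cells with real Hv1. I need a larger signal and different evidence of identity.

I'll set the gradient at pH 6.2 internally and 7.4 externally, with plenty of buffer and impermeant ions. The cell will rest at −80 mV between two-second ramps running from −60 to +150 mV, spaced 10–15 seconds apart. Repeated long steps reportedly suit these cells badly, so I'll save them for quantifying thresholds.

At +145 mV, a 2 GΩ seal contributes around 70 pA, perhaps as much as the channel. I must therefore fit aV + b to the −60 to −30 mV section of each individual trace and remove it across the full range, after confirming that the section is straight and the channel still closed. My measurement is what remains near +145 mV, averaged across two or three steady traces.

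Next I'll take the bath through pH 6.4, 6.2 and 5.7 and back. Hv1 should dwindle and return, its threshold moving up from around −15 mV at some 40 mV per unit. That response, stable leak and baseline, and a signal clear of subtraction error will qualify a cell. Pilot noise and drift will fix the limits.

Then comes the drug at pH 7.4, with few concentrations per cell, reported as I(drug)/I(baseline) at plateau beside vehicle recordings of equal duration. I'll close with 200 µM ClGBI, since washout can take over 30 sweeps. Losing about three quarters of the current supports identity without proving it.

Reversal measurements in granulocytic cells can tell me indirectly whether the drug changes internal pH. Slower or shifted opening could also pass for block, so I'll use steps and tails wherever cells allow. My expected values come from one tumor model and need checking in ours.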